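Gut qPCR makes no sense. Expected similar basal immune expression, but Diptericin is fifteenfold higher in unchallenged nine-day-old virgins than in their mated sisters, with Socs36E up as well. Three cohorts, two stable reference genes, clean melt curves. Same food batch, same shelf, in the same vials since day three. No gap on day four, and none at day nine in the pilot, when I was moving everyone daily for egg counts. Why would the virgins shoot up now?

The likeliest cause is microbial growth in the virgins' vials. Over six days, even preserved food can develop a sticky film, probably because there are no larvae to churn and graze it. Your virgins would then be eating a heavier or different microbial load, inducing Diptericin through Imd and Socs36E through gut stress and JAK/STAT. That fits both the missing gap on day four and the pilot, when daily transfers prevented any buildup.

Look at the day-nine vials for a shiny or slimy surface. Then surface-sterilise about five flies per vial, homogenise them, and plate serial dilutions on MRS and mannitol agar for two to three days at 30°C. I'd expect more colonies from the virgins. Also compare normalised expression with day four and the pilot, to confirm that the virgins rose rather than the mated flies falling.

The deciding experiment is to run virgin and mated females with either daily flips or no flips from day three. Add a fifth group of unflipped virgins whose vials are seeded with about 50 dechorionated embryos. Use at least three vials per group at equal adult density, with 10 to 15 guts from each vial as one replicate. If flipping removes the gap, it comes from the vial, and if larvae also remove it, you have the reason.

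Should the gap survive daily flips, a real mating effect becomes plausible, although your pilot argues against it. In that case, repeat with axenic or antibiotic-treated flies to see whether it needs bacteria at all. Adding upd3 and a second Imd target such as AttacinA to your existing cDNA will help confirm both responses.

For the main experiment, go back to transferring everyone daily, so that neither group lives with a bacterial film or growing larvae. If film still forms, try doubling Nipagin (methylparaben) for both groups, for example from 1.5 to 3 g/L, bearing in mind that it can itself alter the microbiota. Match any yeast paste you used for egg counts too, and don't treat these three cohorts as measurements of basal expression.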